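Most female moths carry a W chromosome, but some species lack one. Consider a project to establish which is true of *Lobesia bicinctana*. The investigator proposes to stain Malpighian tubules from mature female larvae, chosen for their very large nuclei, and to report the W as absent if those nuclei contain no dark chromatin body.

Begin with third instars, including independently sexed females and males. Large nuclei alone cannot show that a W is missing: *L. botrana* has one, yet its body, plain in third instars, is tiny or sometimes unseen in fifth-instar nuclei and broken up in adults. Relatives differ, so *L. bicinctana* need not follow suit.

Examine the lower-ploidy nuclei after brief Carnoy fixation and staining in 1.5% lactic acetic orcein. A body confined to females supports a W, while continued absence calls for chromosome preparations. For this project, collect young larvae before drawing any conclusion.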